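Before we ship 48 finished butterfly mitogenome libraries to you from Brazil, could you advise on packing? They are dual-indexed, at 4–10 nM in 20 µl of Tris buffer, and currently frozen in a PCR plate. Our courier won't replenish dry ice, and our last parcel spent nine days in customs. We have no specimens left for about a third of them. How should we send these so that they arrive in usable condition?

I'd send half of each library at ambient temperature and keep the rest frozen in Brazil. Purified libraries in Tris generally tolerate a few weeks at room temperature, so leakage and evaporation are the main risks. Dry ice would run out well before day nine.

Thaw and spin the plate, then transfer 10 µl of each library into a labelled, low-binding 0.5 ml screw-cap tube with an O-ring. Plate seals can lift in transit and let wells mix. Box the tubes, seal them in a bag with absorbent material, and use a padded, insulated carton. Gel packs are optional.

If the libraries will share a run and all index pairs differ, you could instead send an equimolar pool, whose larger volume is less vulnerable to evaporation, although we couldn't then rebalance it. Drying aliquots in a vacuum concentrator without heat is worthwhile if you expect prolonged hot storage.

Email us the indexes, concentrations and any size traces so we can compare them on arrival. Ship on a Monday, describe the contents as purified, non-infectious butterfly DNA for research, and check SisGen, export and any CITES requirements beforehand. Keep the reserves until you have your data, especially for the irreplaceable third.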